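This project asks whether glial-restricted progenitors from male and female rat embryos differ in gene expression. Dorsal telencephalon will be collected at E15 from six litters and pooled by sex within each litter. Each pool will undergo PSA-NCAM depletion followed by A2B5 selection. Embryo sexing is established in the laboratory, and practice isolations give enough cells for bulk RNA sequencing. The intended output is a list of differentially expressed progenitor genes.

**Material to be analyzed.** Libraries will be made after selective culture. We expect nearly 80% of freshly selected cells to be postmitotic neurons, which would dominate the comparison. They share the selected surface phenotype, so additional columns would retain them.

**Preparation.** We will stain a fresh aliquot for βIII-tubulin and estimate progenitor yield as total cells multiplied by the negative fraction. The remainder will grow at 37°C on fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. Every pool will receive seven days and two passages, with unattached cells discarded. Poor survival and weak adhesion eliminate the neurons.

**Inclusion rule.** A sister culture must show no βIII-tubulin+ cells among 300, bounding contamination below about 1% with 95% confidence. If another passage is needed, all pools will receive it. Parallel differentiation cultures must produce oligodendrocytes and astrocytes but no neurons.

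**Model and interpretation.** Counts will be modeled by sex, with litter as a blocking factor. Conclusions will apply to culture-expanded progenitors, because transcriptome stability during expansion has not been established.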